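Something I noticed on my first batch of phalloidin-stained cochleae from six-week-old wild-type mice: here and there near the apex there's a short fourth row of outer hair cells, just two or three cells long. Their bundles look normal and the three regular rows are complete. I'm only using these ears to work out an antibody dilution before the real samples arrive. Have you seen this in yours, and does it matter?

Short stretches of a fourth outer hair cell row are a well-known normal variant in wild-type mice, especially toward the apex, and they don't matter for your titration. They are small irregularities in how the rows were laid down during development. With normal bundles and three complete rows, there is nothing to troubleshoot, and these ears are fine to use.

For the dilution series, I'd do the following:

1. Try three or four dilutions around the supplier's suggestion. For a typical purified antibody, 1:100, 1:250, 1:500 and 1:1000 is a sensible spread. Incubate overnight at 4°C and hold the secondary constant at about 1:500.

2. Compare pieces from the same turn, since staining can vary from apex to base. There is no need to avoid the patches with extra cells.

3. Include a piece with no primary antibody to show autofluorescence and secondary background. This is particularly useful with a mouse primary, because anti-mouse secondaries also pick up the tissue's own immunoglobulin.

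4. Match fixation, decalcification and permeabilization to what the real samples will get, or the best dilution may not carry over.

5. Set the imaging on the brightest piece, just below saturation, and leave it unchanged for the rest. Pick the most dilute condition that gives clear signal in the expected place with low background.

If you later count hair cells in the real samples, decide beforehand how to handle the extras. I'd score the three regular rows and record fourth-row cells separately, so they can't mask a loss. They would only deserve attention as a phenotype if they formed long runs or were consistently more common in one genotype than in littermate controls.

Keep a spare piece or two from this batch in PBS with 0.02% sodium azide at 4°C. They make handy positive controls to stain alongside the first real samples.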